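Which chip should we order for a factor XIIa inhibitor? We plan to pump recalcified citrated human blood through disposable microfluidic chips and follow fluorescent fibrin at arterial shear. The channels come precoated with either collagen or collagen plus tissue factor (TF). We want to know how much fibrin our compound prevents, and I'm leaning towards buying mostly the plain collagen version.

Best answer: People usually test on collagen and assume TF bypasses factor XIIa, but collagen alone can leave almost no fibrin to inhibit. On coated spots at 1,000 s⁻¹, the factor XIIa blocker corn trypsin inhibitor (CTI) removes more fibrin, in absolute terms, when TF is present. Laboratories disagree, and your chips may behave differently. Run both types with blood from about three donors, collected with and without 40 µg/mL CTI. Provided CTI's extra reduction on collagen/TF exceeds the variation between duplicates, order that version as your main test chip.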